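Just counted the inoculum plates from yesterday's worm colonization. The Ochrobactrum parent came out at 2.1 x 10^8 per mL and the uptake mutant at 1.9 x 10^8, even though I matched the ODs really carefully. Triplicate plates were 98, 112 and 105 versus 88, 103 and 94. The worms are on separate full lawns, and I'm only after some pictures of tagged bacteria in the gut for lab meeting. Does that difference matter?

No, that difference doesn't matter, and you matched them well. Your plates average 105 and 95 colonies, and counts of around 100 vary by about 10 from random sampling alone, so the two inocula are indistinguishable. Even a real 10% difference wouldn't affect your pictures, because worms on full lawns have far more bacteria than they can eat.

Go ahead with the imaging, and call both inocula about 2 x 10^8 CFU per mL on your slide. Rinse the worms a few times in M9 before mounting to remove tagged bacteria from the cuticle, and use the same exposure for both strains.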